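DNA fingerprinting is meant to reveal which Listeria strains persist in a food plant. Each isolate is cut separately with two enzymes, but some Listeria innocua clones give no pattern with one, possibly because their DNA is methylated. Insisting on both patterns can erase the longest-standing residents. Whenever failure follows the identity of the thing tested, demanding double confirmation removes the same real cases every time.

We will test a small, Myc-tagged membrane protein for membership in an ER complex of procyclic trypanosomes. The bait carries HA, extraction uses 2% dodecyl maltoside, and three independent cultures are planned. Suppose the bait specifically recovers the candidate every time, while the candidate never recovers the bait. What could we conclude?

Here too, one of two tests stays silent, and repetition cannot help if the candidate is inherently unable to give that signal.

| Strain tracking | Subunit assignment |
|---|---|
| First enzyme gives a pattern | Bait recovers candidate |
| Second gives none | Reverse capture fails |
| Resident is omitted | Member may be called a bystander |

We could conclude association, with membership still open. Authentic subunits can precipitate one way, perhaps because assembly hides a tag. Evidence from different labs is mixed, so check this protein directly. Whereas one enzyme can provisionally type a strain, one pull-down cannot establish a subunit, because bystanders come down too.

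Run native PAGE and blot both tags, including untagged cells to reveal the roughly 720 kDa band that anti-HA can produce. Reproducible co-migration would then justify membership. An empty candidate lane would not refute it, because detergent can peel off one component while leaving a sharp bait band. Titrate down from 2% before moving the tag or settling for association.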